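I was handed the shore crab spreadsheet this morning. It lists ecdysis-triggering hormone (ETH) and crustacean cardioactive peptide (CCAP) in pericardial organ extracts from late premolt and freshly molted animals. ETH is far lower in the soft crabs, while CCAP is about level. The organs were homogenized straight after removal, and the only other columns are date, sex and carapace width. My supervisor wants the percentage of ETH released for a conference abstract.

Before calculating 1 − (after/before), I need to know whether both sets of tubes held the same anatomy. ETH sits mainly on the anterior and posterior bars beside the branchiocardiac veins, with almost none in the ventral trunks. Near the molt, the organs are nearly transparent and tear very easily. Leaving the bars behind can mimic roughly 95% depletion, and it is likeliest just when we expect release.

Level CCAP does not reassure me. It runs throughout the organ, so the trunks alone would still yield plenty. A recovery control has to sit where ETH sits.

Nobody recorded completeness, and I cannot inspect a homogenate. The abstract will therefore give the amounts recovered and say that stage-dependent tissue loss could explain the difference. It will contain no percentage for depletion or release.

Whether stores really fall is unresolved, so I will propose this for the next molting season:

1. I will double-immunolabel whole mounts to map ETH against CCAP.
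2. I will score the bars before extraction, exclude organs solely on anatomy, list exclusions by stage, and express content per organ.
3. I will compare complete and deliberately trimmed intermolt organs. If trimming recreates the spreadsheet's gap, those old extracts cannot demonstrate depletion.
4. I will assay verified intact organs from immediately before and after ecdysis, staining others to look for terminals that are present but empty.
5. I will sample hemolymph closely through shedding, expecting a peak near 2 nM just before emergence is complete and baseline within two hours. The signal must co-elute with synthetic ETH on HPLC, because nonspecific material raises readings.
6. I will multiply the peak, in pmol/ml (numerically equal to nM), by hemolymph volume in ml. That tests whether the stores are sufficient, but it ignores clearance and cannot supply the missing percentage.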